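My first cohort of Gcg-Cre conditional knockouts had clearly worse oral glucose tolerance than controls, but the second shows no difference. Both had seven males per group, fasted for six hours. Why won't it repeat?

My best bet is sampling noise. With seven per group, the first cohort could have exaggerated a modest effect, or the second missed it. Compare the glucose AUC differences and their confidence intervals, and test for a genotype by cohort interaction, because the results may not really disagree.

Next, see which group moved. If the controls worsened, look at age, weight, cage effects and gavage stress. If the knockouts improved, regenotype and confirm deletion in the target tissue. Check controls for germline deletion too.

To settle it, run one cohort powered for a smaller effect, probably 12 to 15 co-housed littermates per group. Habituate them to handling, and have one blinded operator give 2 g/kg glucose at a fixed hour. Then analyse all three cohorts together, with cohort as a factor.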